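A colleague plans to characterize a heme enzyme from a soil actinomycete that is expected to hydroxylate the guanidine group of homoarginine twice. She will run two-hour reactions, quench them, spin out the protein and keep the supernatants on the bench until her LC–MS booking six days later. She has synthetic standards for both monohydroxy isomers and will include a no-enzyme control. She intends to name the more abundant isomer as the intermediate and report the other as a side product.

The six-day wait is the weak point. In quenched supernatants from a heme-dependent arginine oxygenase, dihydroxyarginine vanishes within a week at room temperature while the total monohydroxy signal climbs. Her homoarginine products could behave similarly, in which case her peaks would misrepresent what was present at the quench. The no-enzyme control would give no warning, since it holds no dihydroxy product.

She should move one reaction to a day when the instrument is free, add an internal standard to the protein-free supernatant and divide it among sealed vials. Replicates should be injected at once, after two hours and after a week on the bench, with each isomer followed by MS/MS fragments matched to her standards.

The two-hour vials matter most. If an isomer gains enough over one reaction's length, as the dihydroxy peak shrinks, to account for its fresh level, she cannot credit it to the enzyme. If it gains too little, she should look for its formation early in the reaction.

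The plan should go ahead only with this check added and with promptly injected time points replacing the stored endpoints.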